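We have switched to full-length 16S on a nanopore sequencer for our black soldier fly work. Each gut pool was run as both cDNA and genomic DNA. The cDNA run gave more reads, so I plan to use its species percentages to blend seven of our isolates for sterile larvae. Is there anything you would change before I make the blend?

Use the genomic run. Longer or more numerous reads cannot change the fact that cDNA reflects ribosome content, whereas you blend cells. It may inflate or misidentify the leader, and the resulting ratios can make survival worse than with no bacteria.

Divide each member's mean DNA abundance by the sum for all seven, then combine suspensions of equal viable density in those fractions. Evidence is limited and labs disagree, so verify survival and weight in replicate dishes against germ-free and natural-community larvae. If performance lags, reduce the dominant strain first.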